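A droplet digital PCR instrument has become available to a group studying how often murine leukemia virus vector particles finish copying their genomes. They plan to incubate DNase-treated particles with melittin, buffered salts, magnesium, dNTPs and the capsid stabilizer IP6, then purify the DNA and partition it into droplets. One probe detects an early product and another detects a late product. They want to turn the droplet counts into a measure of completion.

Molecules enter droplets at random, so a positive fraction p corresponds to λ = −ln(1 − p) copies per droplet. The ratio λ(late)/λ(early) then serves as an index of completion.

However, droplets count only what the incubation made. A late product requires a core that both survives and sustains synthesis. IP6 helps survival, but efficient synthesis also requires millimolar ribonucleotides. The planned mix would therefore give a low index that reflects the buffer. GTP, UTP or more IP6 cannot repair it, because they stabilize cores without bringing back full activity.

It follows that the correction belongs before partitioning. Include 6.7 mM neutralized ATP, or the same concentration of CTP. Keep the other final concentrations at 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6, 6.25 µg/mL melittin, and 52, 60, 46 and 80 µM dATP, dCTP, dGTP and dTTP, respectively. Incubate for 10 hours at 37 °C, purify and count.

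This dependence is unexplained and may vary with buffer, so also count a matched reaction lacking ribonucleotides.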